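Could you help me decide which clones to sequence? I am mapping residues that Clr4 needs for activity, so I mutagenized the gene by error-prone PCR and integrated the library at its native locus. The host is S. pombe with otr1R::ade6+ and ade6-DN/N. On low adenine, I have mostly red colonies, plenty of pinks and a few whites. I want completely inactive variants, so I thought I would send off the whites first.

Start with the pinks. A clr4 null looks nearly white with ade6-m210, but your ade6-DN/N host should remain distinctly pink without any Clr4 activity. Not every lab sees the same pattern, so first restreak your clones beside the parent and clr4∆ in that host. After four days at 30 °C, sequence those matching the deletion.

Whiter clones cannot have less Clr4 activity than a null. They may carry an additional change affecting chaperones, transcription or pigment synthesis, so set them aside. Verify your chosen variants by H3K9me2 ChIP at dg and tlh.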